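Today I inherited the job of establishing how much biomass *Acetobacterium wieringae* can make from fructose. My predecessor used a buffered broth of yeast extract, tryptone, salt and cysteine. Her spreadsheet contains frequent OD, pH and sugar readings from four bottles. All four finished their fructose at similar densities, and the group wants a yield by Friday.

Finishing the sugar doesn't prove that sugar set the yield. Its fellow acetogen *Clostridium ljungdahlii* runs out of iron in yeast extract, tryptone and fructose medium, yet still finishes, taking roughly twice as long and making much less biomass. I don't know whether that carries over, so I'll plot consumption rate against time. If it flattens while fructose remains, I'll split one preculture between bottles with and without 20 µM added iron(II) before blaming acid. If iron removes the plateau, I'll remeasure yield with it. Otherwise, I'll try other nutrients, then pH and product inhibition.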